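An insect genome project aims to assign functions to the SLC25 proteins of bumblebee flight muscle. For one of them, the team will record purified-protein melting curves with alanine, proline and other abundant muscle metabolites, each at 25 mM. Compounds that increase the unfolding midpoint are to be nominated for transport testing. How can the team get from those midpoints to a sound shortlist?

A midpoint reports stability, and 10 to 50 mM alanine or glycine stabilizes SLC25 proteins that carry quite different molecules. Subtracting the buffer reading removes a protein's starting stability but leaves that stabilization in. So a small positive difference cannot alone demonstrate recognition, and the protein must be varied too.

Repeat the hits, plus glycine, in triplicate at 10 and 50 mM on the bee protein and several relatives with known, unrelated substrates, under identical conditions. Subtract each protein's own compound-free midpoint and compare at each dose. Shortlist only compounds that move the bee protein exclusively or distinctly further.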